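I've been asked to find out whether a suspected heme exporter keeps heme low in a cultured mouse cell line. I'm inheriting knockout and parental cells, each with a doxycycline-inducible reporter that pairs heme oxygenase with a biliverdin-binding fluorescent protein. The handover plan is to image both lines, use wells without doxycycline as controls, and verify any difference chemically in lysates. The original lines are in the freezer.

What strikes me is that every well would contain a reporter that destroys heme. Inducible promoters leak, so I can't count the wells without doxycycline as free of its enzyme. The lysates would only tell me how much heme reporter-bearing cells hold.

In a bacterium, this arrangement can make a mutant truly heme-deficient relative to its parent, even uninduced, although it has an excess without the sensor. If that comes from the genotypes tolerating heme consumption differently, an exporter knockout might well be vulnerable too. Extending it to mouse cells is conjecture on my part, but getting the sign wrong would wreck the answer.

So I need both original lines with empty vector, grown beside the induced and uninduced reporter lines. I'll use about four independent cultures each, with one medium, one serum lot, the same heme supply and the same harvest time. All get the oxalic acid fluorescence assay, with unheated blanks, normalized to protein. Then I'll compare the three knockout-to-parent ratios.

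I'll thaw the original lines first, and judge the exporter by the empty-vector ratio.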